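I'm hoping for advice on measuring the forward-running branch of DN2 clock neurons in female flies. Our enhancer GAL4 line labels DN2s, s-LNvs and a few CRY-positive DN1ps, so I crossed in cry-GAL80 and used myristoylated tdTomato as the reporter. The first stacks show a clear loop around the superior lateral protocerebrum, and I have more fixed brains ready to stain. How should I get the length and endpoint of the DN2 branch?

Your measurement depends mostly on whether those DN1ps have really gone dark. Expressing CRY does not guarantee silencing by cry-GAL80, which can work in one group and fail in the next. Some DN1ps use the same anterior loop as DN2s, so measuring the red loop directly could give you another cell's endpoint. There is no general failure rate to apply to your line, so check it as follows.

1. Make a scoring column for each of the parent line's three cell types. Retire a column only after counterstaining shows that those cells have no tdTomato.

2. Stain the remaining brains for PER and PDF, and image deeply enough to include the lateral and posterior dorsal somata. Score each hemisphere using position and PER. Do not require DN2s to be CRY-negative, because one may contain a little CRY.

3. Mark fibers from the other labeled cells before touching the DN2s. Follow any red, PDF-positive s-LNv tract from the accessory medulla to its terminals beside the DN2 cell bodies. Follow any labeled DN1ps from their somata for as long as they remain distinct.

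4. Tentatively call the remaining separable branches DN2. These should include a midline crossing and the branch heading toward the anterior optic tubercle. Where a DN1p fiber merges into the loop, elimination cannot tell you who owns it. Record that segment as unassigned and take no DN2 length from it.

5. Verify the route and tip using a separate, more selective driver. A DN2 split-GAL4 is suitable, with a bright cytosolic reporter such as 20xUAS-6xGFP if expression is faint. Score its somata just as carefully.

Then measure along the branch from soma to confirmed tip in three dimensions. In any brain where DN2s prove to be the only labeled cells, you can skip the elimination and measure directly.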